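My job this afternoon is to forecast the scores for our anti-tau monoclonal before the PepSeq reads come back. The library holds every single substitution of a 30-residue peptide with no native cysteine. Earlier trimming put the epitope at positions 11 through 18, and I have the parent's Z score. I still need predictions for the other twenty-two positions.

These scores come from counting barcodes on captured peptides, so they reflect anything that affects recovery, including residues the antibody never touches. Copying the parent's score across the flanks would therefore mislead.

I will put cysteine below wild type at all twenty-two positions, with no credit for dimers. Other replacements get predictions centred on wild type, with wide intervals both ways. Precedent is limited, so when the reads arrive I will size the penalty from the median flanking cysteine Z divided by parent Z, and check my intervals against the remaining variants.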